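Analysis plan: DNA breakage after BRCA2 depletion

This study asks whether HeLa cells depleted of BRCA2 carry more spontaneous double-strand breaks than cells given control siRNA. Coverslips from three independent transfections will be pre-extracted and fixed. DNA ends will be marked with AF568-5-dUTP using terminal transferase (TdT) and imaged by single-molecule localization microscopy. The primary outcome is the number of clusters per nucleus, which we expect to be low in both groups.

Counts will be accepted only from samples labelled with dye nucleotide in excess and a prolonged incubation. One-hour apoptosis protocols rich in natural dNTPs lose signals, probably because the faster natural substrates build some tails containing no fluorophore. No image analysis can restore those breaks.

The starting reaction will therefore contain 50 µM dye-dUTP, 10 µM total dNTPs and about 4 µL of kit TdT in 100 µL of buffer. It will run for 12 hours at 37 °C in a dark, humidified chamber, followed by three PBS washes, 30 minutes of blocking and immunostaining.

Because these settings rest on limited evidence, a pilot will vary time and dNTP concentration on equally damaged cells. Selection will depend on background-subtracted counts levelling off while no-TdT counts remain low, with brightness secondary.

Specificity will be assessed as observed MRE11 overlaps divided by the mean of 20 within-nucleus randomizations. Relative to untreated cells, this ratio should rise after neocarzinostatin (200 ng/mL, one hour) but not hydroxyurea (1 mM, four hours). Group differences will be reported as relative, since absolute detection efficiency is unknown.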